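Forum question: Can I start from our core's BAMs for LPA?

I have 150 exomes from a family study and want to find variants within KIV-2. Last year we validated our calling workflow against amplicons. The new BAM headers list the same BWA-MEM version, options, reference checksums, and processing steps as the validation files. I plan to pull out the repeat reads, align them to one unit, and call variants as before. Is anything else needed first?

**Best answer**

A BAM records where an aligner placed each read in the genome. Around KIV-2, that involves close choices between the repeat and nearly identical neighboring kringles. Extraction inherits those choices, and realignment to one unit cannot undo them.

This causes trouble when files come from a different pipeline, even one advertised as equivalent. You would then remap all reads to the whole genome with your validated setup before extracting.

Your headers, however, confirm the same version, options, reference, and processing. These files already have the alignment you validated, so remapping would only repeat it. Go ahead with them.

Extract within strict repeat boundaries and keep multimapping reads. Follow your usual subtype rule, taking the whole repeat for predicted KIV-2B carriers and omitting the KIV-2B unit's first-exon region for the others. Remember that the subtype marker is established only in Europeans. Realign to one unit, call fractions down to about 1%, and make your routine amplicon comparison on a subset.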